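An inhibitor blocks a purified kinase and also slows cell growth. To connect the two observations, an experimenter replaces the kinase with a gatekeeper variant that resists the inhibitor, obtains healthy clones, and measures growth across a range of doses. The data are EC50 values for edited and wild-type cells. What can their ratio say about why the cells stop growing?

Growth falls when signaling drops below what the cell needs. If a mutation changes only drug binding, reaching that point through the target takes more drug, so R = EC50(mutant)/EC50(wild type) exceeds one.

But gatekeeper changes often impair catalysis. Cells with a half-active enzyme may grow normally by drawing on a second kinase. A drug that also inhibits this backup now removes something they need more. Resistance raises R, dependence lowers it, and the net result can be one or less. Separating these effects dictates the procedure.

1. Dependence starts with lost activity, so measure drug-free phosphorylation of a separate substrate per amount of enzyme. Autophosphorylation can outlast substrate phosphorylation, and ATP consumption mixes them. Among several resistant substitutions, choose the closest to wild-type activity.
2. The bias requires a shared inhibitor, so test your compounds against paralogs and coexpressed pathway kinases, starting with those having small gatekeepers.
3. Most importantly, probe each effect alone. Run full curves on wild type and independent clones with your drug, a selective backup inhibitor, and a backup-sparing target inhibitor that the mutant resists. Include an unrelated drug to reveal general sensitivity changes.
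4. Average log R across independent experiments, calculate its confidence interval, and exponentiate. Replicate enough to resolve 1.5-fold shifts.
5. Read the ratios together. R clearly above one for target inhibitors alone supports on-target action. R near one is inconclusive with a weakened enzyme. R below one suggests compensation if the mutant is also hypersensitive to the backup inhibitor, but to neither remaining compound.
6. Resolve ambiguity by measuring substrate phosphorylation in treated cells and testing whether restored activity removes hypersensitivity. Unchanged backup transcripts cannot exclude compensation.

Full activity or strong, specific resistance makes these additions less important. The mechanism rests on pharmacological inference from one kinase, and finding it shows a confounded comparison without proving on-target action in wild type.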